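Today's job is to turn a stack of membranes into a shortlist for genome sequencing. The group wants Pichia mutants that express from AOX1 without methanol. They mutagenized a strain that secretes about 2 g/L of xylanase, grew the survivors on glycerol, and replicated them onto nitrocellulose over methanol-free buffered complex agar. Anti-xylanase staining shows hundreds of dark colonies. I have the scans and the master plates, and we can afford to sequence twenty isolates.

Before ranking anything, I need to see the unmutated parent on this agar. The screen assumes it would be blank, but a producer this strong can be as dark with no methanol as with 1%. Coming off glycerol probably loosens repression a little, and hours of protein capture followed by enzymatic staining could turn that trickle into full color. My twenty darkest colonies might all have normal regulation.

That expectation rests on limited visual evidence, and the mechanism is unproven, so I'll begin with a pilot.

1. I'll replicate the parent, a known strong secretor and an empty-vector strain onto 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. The zero plates will go in another incubator so that vapor cannot induce them.
2. I'll wash away the cells, whose phosphatases would react with NBT/BCIP. All the xylanase membranes will get the same development time, and any other antigen will be timed separately. Color may come within half a minute.
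3. I'll take the empty vector as my negative. If it stains too, I have a phosphatase or antibody background problem to solve first.
4. If the empty vector is clean and the parent is dark at zero, I'll report that the existing scans cannot support a shortlist. Finer methanol steps won't help, because the signal is already at its ceiling.
5. I'll then try shorter incubations to see whether the parent can be made pale. Glucose might also restore contrast, but I would then be screening for escape from glucose repression. Another option is to restart with a weak secretor, which should go from faint to clear at roughly 0.05–0.2% methanol.
6. After rescreening, I'll grow the candidates and parent without methanol at matched density and run Westerns on serial dilutions of their supernatants.

Only isolates that beat the parent in those dilutions will go for sequencing.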